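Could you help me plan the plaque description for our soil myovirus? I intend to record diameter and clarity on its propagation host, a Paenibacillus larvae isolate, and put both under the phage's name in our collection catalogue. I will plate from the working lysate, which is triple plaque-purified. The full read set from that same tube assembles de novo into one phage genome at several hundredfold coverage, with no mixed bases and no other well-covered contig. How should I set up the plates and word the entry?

Plate from the very tube that was sequenced, because that is what lets you put the phage's name on the result.

Plaque appearance can be credited to the wrong thing when the only evidence of purity is the number of picks. A soil myovirus stock grown on a field isolate identified as P. larvae can still contain two unrelated phages after three rounds, and its plaques then describe a mixture. Your lysate already passes the check for this, since all its reads give one deeply covered genome without mixed bases. You are also staying on the propagation host, so there are no sparse plaques on an unfamiliar strain to identify by PCR.

You can therefore follow the ordinary procedure.

1. Grow the host in its usual medium, and use cultures of the same age and density for every plate.
2. Prepare tenfold dilutions of the lysate. Mix each with host cells, allow adsorption, and pour in soft agar. Include a lawn with buffer in place of phage.
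3. Keep agar concentration, overlay volume, temperature and incubation time constant, since these affect plaque size.
4. Choose plates with well-separated plaques, and photograph them with a scale under the same lighting.
5. Measure a few dozen plaques, taking every isolated one within a chosen area so that you do not favour the largest. Note clarity, edge and any halo.
6. Repeat with fresh host cultures on two more days, and calculate the median diameter and range.

In the entry, give the host strain, medium, incubation conditions and lysate batch beside the measurements, and link the assembly for that batch. Further picking or sequencing is unnecessary for this description. Pour the plates and record the typical plaque appearance under your phage's name.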